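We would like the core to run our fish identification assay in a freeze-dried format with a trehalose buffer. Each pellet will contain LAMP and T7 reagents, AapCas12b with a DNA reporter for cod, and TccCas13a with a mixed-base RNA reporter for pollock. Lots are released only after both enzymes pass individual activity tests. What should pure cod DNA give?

Loss of activity on drying would be the standard worry, but your release tests address it. They don't show whether enzymes packed together keep to their own substrates, and one that strays can announce a target that isn't there.

Cod will activate AapCas12b, which can cut mixed-base RNA. Expect a cod signal, and possibly a false pollock signal suggesting substitution. Results conflict between laboratories, and we cannot predict your buffer's behaviour.

Please send pellets so that we can first compare abundant cod target alone with no target. If the pollock channel stays flat, keep the formulation. If it rises, reserve TccCas13a for an internal control and move pollock to HheCas13a with a poly(U) reporter. AapCas12b spares poly(U) in the buffer tested so far, but we would recheck that in yours, and verify a usable one-pot HheCas13a signal before you dry a full lot.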